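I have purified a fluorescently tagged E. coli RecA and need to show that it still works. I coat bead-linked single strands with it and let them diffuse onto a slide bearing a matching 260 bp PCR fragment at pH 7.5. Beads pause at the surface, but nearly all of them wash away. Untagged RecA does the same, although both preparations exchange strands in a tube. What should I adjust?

Most people would add more protein or make fresh ATP, but the likelier obstacle is the target. Short, completely paired DNA can react in bulk yet barely respond in force-free bead assays at this pH.

Anneal a 190-nucleotide strand to the center of your 260-nucleotide anchor strand, leaving two 35-base tails complementary to the invader. Remove leftover bare anchors by gel purification. Untagged RecA should then stabilize around one or two encounters in ten, with very few when it is omitted. That benchmark is provisional and may not hold for the fusion, so measure both proteins side by side.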